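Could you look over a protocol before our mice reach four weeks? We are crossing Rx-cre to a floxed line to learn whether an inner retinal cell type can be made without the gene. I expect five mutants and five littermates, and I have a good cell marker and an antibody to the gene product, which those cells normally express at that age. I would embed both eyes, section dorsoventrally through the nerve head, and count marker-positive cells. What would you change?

Add the antibody against your gene product to every count, and mark nasal on each eye before it comes out. With floxed Nfia, this driver eliminates the protein over large nasal areas but leaves scattered expressing cells elsewhere. The AII amacrine cells that remain there all have NFIA, so counting them as knockout cells gives the wrong answer. Whether your line shares that one colony's nasal bias is uncertain, so work in this order.

1. Keep one eye from each mouse as an oriented wholemount, and apply both antibodies.
2. Measure double-labelled cell density nasally, dorsally and ventrally, scaling each to the corresponding littermate region.
3. If more is retained dorsally and ventrally, your planned plane skips the best deletion. Try cutting the second eyes nasotemporally and scoring nasal fields on their own, selected by protein loss and matched to control positions.
4. If deletion is even, section as you intended.

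Protein-negative survivors would still not prove your point, since AII cells, for example, persist when Nfia is deleted after they form. Hold off embedding until you have read the wholemounts.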